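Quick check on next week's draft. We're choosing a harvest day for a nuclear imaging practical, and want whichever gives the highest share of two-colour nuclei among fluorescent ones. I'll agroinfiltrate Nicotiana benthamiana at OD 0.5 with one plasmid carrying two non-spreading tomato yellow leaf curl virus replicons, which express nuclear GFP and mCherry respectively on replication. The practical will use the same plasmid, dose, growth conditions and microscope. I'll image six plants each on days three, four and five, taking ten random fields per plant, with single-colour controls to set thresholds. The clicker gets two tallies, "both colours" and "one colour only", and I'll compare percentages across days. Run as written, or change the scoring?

The number I want is two-colour nuclei divided by all fluorescent nuclei, and the two tallies give me exactly that. If I picked the wrong day anyway, the likeliest culprit would be my assumption that "one colour only" can safely be treated as a single category.

The best case against pooling is that green-only and red-only nuclei could arise for different reasons. Sharing a plasmid means the replicons arrive together, but it doesn't guarantee that both start replicating, and one might establish more readily. Also, mCherry generally matures more slowly than GFP, so an early green-only nucleus could contain both replicons. Separate tallies would help me spot that imbalance, which would matter if I were estimating how often replicons establish or exclude each other. But I'm choosing the day when students will see the most double labelling. A nucleus with immature mCherry will look green to them too, and splitting the single-colour count changes neither my numerator nor my denominator.

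Could the measurement itself favour one day? Rising GFP brightness could bleed into the red channel, and chlorophyll or stressed tissue could add background. The single-colour controls already address that, and a compact nucleus is distinguishable from chloroplasts. Faint nuclei may be missed, but the class will have the same microscope, dose and growth conditions, so that detection limit belongs in the result. Since the replicons don't spread, movement between cells won't complicate the later counts either.

As for sampling, fields from one plant are related, so my real replication is six plants per day. That is reasonable for finding a difference large enough to matter in a classroom, and random fields keep me from favouring attractive patches. If two days are too close to separate, choosing the slightly worse one costs almost nothing.

I'll run it as written, with the two tallies, and choose the day with the highest percentage of two-colour nuclei. I'm confident this scoring answers the question the practical poses.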